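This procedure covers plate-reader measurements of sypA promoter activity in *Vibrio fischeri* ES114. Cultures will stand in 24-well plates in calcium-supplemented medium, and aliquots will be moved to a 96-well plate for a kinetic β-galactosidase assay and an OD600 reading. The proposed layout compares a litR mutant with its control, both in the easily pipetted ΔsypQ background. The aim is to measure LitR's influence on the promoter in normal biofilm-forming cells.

Reserve wells for the same comparison in strains with intact polysaccharide genes. In static ES114 cultures with calcium, removing litR gives about twice the sypA reporter activity in the ΔsypQ background and almost no increase in the intact one. A plate reader cannot tell you from the first pair what the second would show.

1. Inoculate wild type, ΔlitR, ΔsypQ and ΔlitR ΔsypQ reporter strains on each plate, using independent cultures as biological replicates. Growing them together keeps background separate from day-to-day variation.
2. Match the conditions of your biofilm phenotype, and leave the plate still during growth. Shaken ΔsypQ cultures show no clear rise, so shaking changes the question.
3. Include surface film and clumps when sampling. Strains lacking sypQ can still make a film, so liquid alone could misrepresent either pair.
4. Divide each blank-corrected reaction rate by OD600. Calculate ΔlitR over wild type, and the double mutant over ΔsypQ, and compare these ratios across replicates. Each gives the apparent effect in one background.
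5. If the ratios agree closely with films and clumps included, keep the deletion for this promoter and condition. It then eases handling without altering the answer.
6. If they disagree, record both and favour neither. Extra transcription in the double mutant and active cells escaping the assay in the sticky mutant are both untested possibilities.
7. Try collecting whole wells of all four strains, scraping in the wall growth. Lyse mechanically, check that the cells have broken, and divide activity by total protein. This is intended to remove dependence on representative aliquots and turbidity.
8. Recalculate both ratios. If they converge, whichever one moves, the routine assay was probably at fault, so report the whole-well value. If they stay apart with recovery, lysis and normalisation verified, treat the difference as real and report the intact value for normal cells.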